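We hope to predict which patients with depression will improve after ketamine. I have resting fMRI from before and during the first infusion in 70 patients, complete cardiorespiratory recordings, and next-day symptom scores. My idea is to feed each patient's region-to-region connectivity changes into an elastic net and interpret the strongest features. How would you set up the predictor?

First rebuild your features with and without independent component analysis (ICA) denoising. Ketamine's changes can be mostly positive after physiological or tissue regression yet mostly negative after ICA, and complete recordings can still leave artefacts for your predictor to learn. Make joint removal of ICA noise, motion and physiology primary. Check regressor count by adding phase-randomised ICA and physiological regressors (|r| < 0.1 with their originals) to a tissue model, where an ICA-like result suggests nonspecific signal loss. Since ICA can overclean, cross-validate each version and interpret only features that agree.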